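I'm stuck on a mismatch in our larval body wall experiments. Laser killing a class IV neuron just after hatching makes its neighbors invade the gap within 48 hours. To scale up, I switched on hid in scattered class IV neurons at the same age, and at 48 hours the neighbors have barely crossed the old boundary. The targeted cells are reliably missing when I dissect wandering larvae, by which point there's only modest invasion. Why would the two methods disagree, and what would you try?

My best bet is that hid kills too late. The laser acts immediately, whereas hid must accumulate before the cell dies, and surviving dendrites keep repelling their neighbors. Invasion also weakens as larvae age, so a late gap may never fill. Absence in wandering larvae doesn't tell you when the territory became free.

Image membrane-labeled neurons live at 12, 24 and 48 hours after induction, alongside laser-treated siblings. Use a Gal4-independent marker such as ppk-CD4-tdTomato, and score when the dendrites disappear as well as the soma.

If the arbors linger intact, induce in late embryos, coexpress reaper, or use the more potent hid-Ala5. Raising the temperature to 29°C boosts Gal4, but needs matched controls. If you use Gal80ts, its slow release adds to the delay. To confirm that timing explains the mismatch, laser-ablate at the age when hid actually clears the field, which should give similarly modest invasion.

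If the arbors vanish promptly, suspect that the neighbors are getting some hid too, or that induction has stunted them. Compare their growth away from the gap with that in identically treated larvae lacking hid, and tighten or soften induction if it is reduced.

Should genetic killing stay too slow, keep the laser and scale up by ablating in several well-separated segments per larva.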